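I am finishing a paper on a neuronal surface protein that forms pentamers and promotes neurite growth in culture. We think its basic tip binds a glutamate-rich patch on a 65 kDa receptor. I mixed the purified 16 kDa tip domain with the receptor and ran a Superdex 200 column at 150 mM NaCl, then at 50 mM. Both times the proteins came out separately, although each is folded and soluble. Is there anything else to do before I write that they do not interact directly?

That sentence could report a false negative, because neither run rules out a weak electrostatic contact. Without the pentamer's possible avidity, your pair might need about 5 mM NaCl to survive dilution on the column, and even 10 mM might separate most of it. Support for those figures is narrow, so measure your own limit.

First, dialyze each protein against 20 mM HEPES, 5 mM NaCl, pH 7.2, which is also your new running buffer. Do not top up from old stocks, as 3% of a 150 mM solution nearly doubles the salt. Give the receptor two molar equivalents of tip domain and five minutes on ice, then load if the sample stays clear.

Next, look for both bands in the same fractions, with individual injections as controls. Spare tip domain may stay on the Superdex whether or not a complex forms. Let it, then clean with high salt and fully re-equilibrate.

If they co-elute, work upward from 10 mM NaCl and seek confirmation by native mass spectrometry at about 5 mM ammonium acetate. Describe avidity in neurons as a hypothesis.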